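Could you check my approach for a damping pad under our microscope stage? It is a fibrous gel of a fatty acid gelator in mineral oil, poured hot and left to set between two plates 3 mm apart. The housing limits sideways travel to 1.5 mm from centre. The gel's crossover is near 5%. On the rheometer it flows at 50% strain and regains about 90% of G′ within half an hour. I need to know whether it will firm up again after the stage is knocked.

A quick recovery figure would exaggerate healing if this gel were going to be smeared into a film, because fibre networks that mend after moderate yielding can fail after several hundred percent. Your pad, though, sets in place and moves at most 1.5 mm across a 3 mm thickness. That is 50%, exactly what you tested.

Keep your protocol. Run three or four cycles on fresh gel with fixed timings, and calculate 100 × recovered G′ / starting G′. If the value holds, report it with its strain and durations, and use the pad.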